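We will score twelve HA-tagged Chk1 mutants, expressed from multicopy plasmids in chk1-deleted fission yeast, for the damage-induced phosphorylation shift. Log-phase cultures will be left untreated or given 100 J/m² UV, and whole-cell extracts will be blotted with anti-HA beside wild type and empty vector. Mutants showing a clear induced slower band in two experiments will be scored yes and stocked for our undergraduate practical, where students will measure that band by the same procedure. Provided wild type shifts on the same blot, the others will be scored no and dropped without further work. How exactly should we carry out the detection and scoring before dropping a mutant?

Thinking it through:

What you need from each mutant is a slower band that students can see after UV, and you will be recording that same band by the same procedure. That leaves little room for a misleading result, but let me check how a useful mutant might be lost.

A substitution could leave Chk1 phosphorylated while abolishing its change in mobility. Multicopy expression could also bury a small shifted fraction under unmodified protein, and an unstable mutant might be too faint to read. These would matter if you were drawing conclusions about phosphorylation or checkpoint function. Here, though, any such mutant would fail in the students' hands too, so dropping it is correct.

A weak lamp, dephosphorylation during extraction or a poorly resolving gel could hide a usable shift, but wild type on the same blot should expose those failures. Empty vector identifies cross-reacting bands, and the untreated lanes reveal constitutive ones. An isolated handling error might cost you one candidate, which is a small loss for a teaching collection.

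I am therefore confident that you can go ahead as planned. Grow the cells under plasmid selection, irradiate them in a thin uncovered layer, and allow a fixed recovery of about 30 to 60 minutes at 30°C. Make denaturing extracts by the method the class will use, and load equal amounts of untreated and treated samples side by side on an 8% SDS gel. Run it until the wild-type doublet would be well separated, then probe with anti-HA and take an unsaturated exposure.

Score yes when a distinct slower band appears or clearly strengthens after UV in both experiments. Where wild type shifted, score the rest no, meaning no usable shift in this procedure, and drop them without further work.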